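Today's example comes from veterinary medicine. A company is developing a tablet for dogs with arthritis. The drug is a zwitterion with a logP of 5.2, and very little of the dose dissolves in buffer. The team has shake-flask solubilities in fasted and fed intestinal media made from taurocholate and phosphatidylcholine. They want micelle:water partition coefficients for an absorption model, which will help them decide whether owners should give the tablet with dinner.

Measure both media with and without oleic acid and cholesterol, and fit each fasted and fed pair separately. Intestinal micelles contain fatty acids, which these media lack. For such a drug, oleic acid can halve fasted solubility and move fed solubility either way with pH. The team could therefore overpredict exposure in an unfed dog and underrate dinner.

The human recipes offer a starting point. Fasted medium contains 3 mM taurocholate and 0.75 mM phosphatidylcholine, supplemented with 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. The corresponding fed amounts are 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL.

Measure fasted solubility at pH 6.5 and fed at pH 5. Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), where S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, and B/W is bile salt molarity over 55.6. Test the fit against fed measurements at pH 6.5 and 7.

Simulate with both sets, provisionally favouring the supplemented one. The evidence is thin and may not transfer to dogs, so check against fasted canine exposure.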